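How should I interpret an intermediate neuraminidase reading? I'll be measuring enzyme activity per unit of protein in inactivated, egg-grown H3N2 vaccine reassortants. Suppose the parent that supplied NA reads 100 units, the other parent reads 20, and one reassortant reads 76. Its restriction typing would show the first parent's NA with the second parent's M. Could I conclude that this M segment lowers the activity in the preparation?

Those numbers would not establish it. Stocks like yours nearly always carry amino acid changes, and occasionally hold both versions of a segment despite an unambiguous digest.

Sequence all eight segments from the assayed passage and your own parental stocks. Note substitutions, and examine raw traces wherever the parents differ. Paired alleles at several sites mean a mixed sample. If fresh RNA, run with a no-template control, gives the same picture, plaque purification is the first thing to try. Genotype and assay several resulting subclones.

If the traces are clean, ask how much mixture you would need. Provided activity adds linearly, f = (observed − A)/(B − A), with A the assigned NA parent and B the other. Here that is (76 − 100)/(20 − 100), or 30%. Measure your detection limit with known parental mixtures, and dismiss mixture only if 30% is clearly above it.

Finally, assay sequenced reassortants from independent crosses, watching for shared mutations. If low activity follows M across verified clones, credit M. If it follows a substitution, investigate that instead.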